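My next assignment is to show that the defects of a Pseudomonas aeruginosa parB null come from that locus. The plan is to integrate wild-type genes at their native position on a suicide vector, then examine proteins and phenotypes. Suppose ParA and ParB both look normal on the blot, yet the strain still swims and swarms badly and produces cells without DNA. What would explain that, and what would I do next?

I would be tempted to blame a second mutation, but this pattern can occur without one. A single-crossover integrant can have normal-looking Par levels and remain defective, while restoring the locus corrects the defects. The integrant's failure is an unquantified observation from one construct and one null allele, so I should allow for partial rescue of segregation.

The reason is unknown. ParA and ParB might be slightly out of balance. Alternatively, the vector, duplication or retained resistance cassette might disturb neighboring genes or the nearby origin. I can proceed without choosing among these.

1. I will integrate wild-type gidB-parA-parB on a vector carrying sacB, so that finishing the exchange costs just one more round of selection.
2. I will select the second crossover on sucrose and confirm the wild-type locus by PCR and sequencing. This matters most, and verification is essential because excision can also leave the null allele.
3. I will grow wild type, mutant, integrant and revertant in the same medium to the same phase, since both affect anucleate frequency.
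4. I will score growth, swimming, swarming and ParB foci separately, and blot for both proteins.
5. I will count at least 1,000 mutant cells, expecting about 2% to be anucleate during exponential growth in rich medium, and about 5,000 revertant cells. The other two strains need counts as well. Zero among N cells gives a 95% upper bound of about 3/N, or 0.06% for 5,000.
6. To see whether the construct itself does harm, I will put it into wild type and mutant, and compare a few independent clones with their parents by motility plates and anucleate counts. Harm to the wild type means redesigning it.

Reversion repairs polar effects too, so separating those from loss of ParB still requires ordinary complementation against an empty-vector control.

If the verified revertant is normal, I will attribute the defects to the locus. If it remains defective, I will look for secondary mutations.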